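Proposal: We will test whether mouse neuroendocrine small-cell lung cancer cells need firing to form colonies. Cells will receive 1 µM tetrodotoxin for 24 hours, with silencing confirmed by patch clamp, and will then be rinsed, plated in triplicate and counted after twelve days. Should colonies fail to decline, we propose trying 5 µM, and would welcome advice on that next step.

Review: Most readers would worry about underdosing, but your recordings will already show that the dose silences the cells. My concern is the twelve unobserved days before the count. A system given time can make up an early deficit, or even overshoot. Some yeast mutants with few meiotic DNA breaks pair their chromosomes much better after prolonged arrest, probably because breaks accumulate during the wait.

Your cells have the whole assay in which to recover, so you could wrongly dismiss firing as unnecessary. In this cancer, the effect actually reverses. A day of tetrodotoxin followed by washout raises both colony numbers and the activity marker phospho-CREB, probably because silenced cells compensate and become hyperactive on release.

Please replace the dose increase with an arm that keeps 1 µM tetrodotoxin present until counting, alongside vehicle and washout arms. Measure phospho-CREB before, during and at several times after the block. Expect fewer colonies under continuous inhibition, and treat washout as possible stimulation.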